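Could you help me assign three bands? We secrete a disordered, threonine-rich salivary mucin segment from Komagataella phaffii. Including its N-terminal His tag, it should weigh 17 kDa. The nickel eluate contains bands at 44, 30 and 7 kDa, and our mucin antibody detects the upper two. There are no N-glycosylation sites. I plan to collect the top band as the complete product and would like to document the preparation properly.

Treat even the top band as a possible fragment. O-linked mannose can slow a clipped chain enough to hide its missing length, and tagless pieces can copurify on nickel, probably through their own histidines.

1. Mark exposed lysines and arginines, likely glycosylated stretches and histidine clusters. Look for cuts that would separate the tag from the last two features.

2. Compare anti-His and mucin blots, ideally adding a construct tagged at the C terminus. A band showing only the C-terminal tag suggests N-terminal loss.

3. Obtain Edman reads for all three bands, allowing for mixed starts. This is the decisive step, because an internal start establishes truncation wherever the band runs. The 7 kDa piece may hold your tag.

4. Use periodic acid–Schiff staining and broad-specificity α-mannosidase, with an enzyme-only lane. Staining and a downshift support O-mannosylation here. Do not read length from the digest, which may be incomplete or proteolyzed.

5. Purify again with protease inhibitors. An unchanged pattern points to earlier cleavage.

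Document a band as complete only once you have evidence for both termini.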